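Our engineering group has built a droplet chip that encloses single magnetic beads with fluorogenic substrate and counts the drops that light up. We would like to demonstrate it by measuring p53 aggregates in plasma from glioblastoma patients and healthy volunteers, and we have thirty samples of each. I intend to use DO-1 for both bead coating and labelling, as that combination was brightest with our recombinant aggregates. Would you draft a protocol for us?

Select your detector using real plasma before committing to anything else. With DO-1 beads throughout, compare biotinylated DO-1 against biotinylated PAb240 in ten or more patients and as many volunteers, all sampled in the same way. The winner should distinguish the groups and put volunteers close to the blank, however modest its counts.

Expect PAb240 to win, because its epitope appears only when p53 unfolds. DO-1 binds regardless of conformation, and using it twice gives high control readings, probably from native dimers and tetramers. Droplets do nothing to change this, and brightness on recombinant material conceals it.

For the comparison and later runs, proceed as follows.

1. Bath-sonicate 20 µL plasma in ice water for five minutes and add 80 µL diluent. Incubate with beads for 30 minutes at 30°C.

2. Apply 0.3 µg/mL detector, followed by 150 pM streptavidin-β-galactosidase, for ten minutes each. Wash after every incubation, then encapsulate. Tune these starting concentrations for signal-to-blank ratio and dynamic range on your chip.

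3. Make a calibrator by attaching equal amounts of the two PEG-spaced epitope peptides to 15 nm carboxylated silica with EDC and sulfo-NHS. Recombinant aggregates vary too much to be more than positive controls.

4. Fit a four-parameter logistic curve weighted by 1/y² and report particle equivalents. Convert the blank mean plus 2.5 standard deviations into your detection limit.

5. Verify that the groups still differ after dividing by total protein, and examine extreme samples for anti-mouse antibody interference.

6. Use the same pair for pull-down and super-resolution imaging, looking for clusters larger than those from denatured monomer. PAb240 also binds unfolded single chains, so some counts may not be aggregates.

Clinical evidence is still limited, so validate any cutoff independently. Do not present the signal as specific to glioblastoma or as a readout of TP53 mutation.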